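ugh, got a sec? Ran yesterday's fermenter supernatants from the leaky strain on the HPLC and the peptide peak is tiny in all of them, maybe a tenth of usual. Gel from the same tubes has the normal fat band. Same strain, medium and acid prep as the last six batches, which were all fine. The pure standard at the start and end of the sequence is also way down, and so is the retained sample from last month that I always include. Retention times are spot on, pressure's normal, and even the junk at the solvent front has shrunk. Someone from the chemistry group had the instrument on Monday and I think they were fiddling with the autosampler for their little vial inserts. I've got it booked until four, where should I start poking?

Start with the autosampler's needle depth. My bet is that it was raised to clear those inserts and is now drawing mostly air. With the standard, retained sample and solvent front all down, it looks like too little is being injected, and the gel says your fermentation is fine.

First compare the method and instrument settings with your last good run, including injection volume. Then inject the same standard from a well-filled vial and one at your usual fill. If only the full one recovers, it's needle height. Otherwise, work down this list:

- The injection volume or vial type may have been changed. Check the sequence table too, since it can override the method, and restore your old values.
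- They may have fitted a smaller loop or syringe. Check that the hardware matches the software configuration.
- There may be air in the metering syringe, which usually gives erratic areas. Top up the wash solvent and purge the injector several times.
- The needle may be partly blocked or bent from hitting an insert, or its seat may be leaking. Look for drips, run a needle wash, and get the instrument's owner to replace anything damaged.

For a direct test, weigh a vial of water before and after five 20 µL injections. It should lose about 100 mg. If it does and peaks are still small, look for a leak at the injection valve, then check the detector wavelength and whether a shorter flow cell was fitted.

Message the chemist now to ask what they changed, and take out any inserts before lowering the needle. Once three standard injections give the usual area within about 2% RSD and the retained sample is back to normal, rerun everything rather than scaling up yesterday's numbers.

If it isn't sorted by three, use fuller vials or inserts if that restores the standard, or freeze aliquots for your next slot.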